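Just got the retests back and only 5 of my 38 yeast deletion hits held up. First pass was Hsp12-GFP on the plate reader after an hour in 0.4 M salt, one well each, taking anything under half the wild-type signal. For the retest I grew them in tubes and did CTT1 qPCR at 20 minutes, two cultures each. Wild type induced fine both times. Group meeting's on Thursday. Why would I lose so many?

My best bet is that many were single-well false positives, but your retest also changed the gene, molecule, timing and culture conditions. The other 33 are therefore unconfirmed, and some may be real Hsp12 hits. I'd consider these causes, in order:

1. The first pass selected noise or poor growth. If you screened about 4,800 strains, a false positive rate of just 0.7% gives you 33. Slow growers also look dim simply because there are fewer cells. Repeat at matched density, subtract medium and untagged backgrounds, and normalize to OD.

2. Some mutants affect the reporter after transcription. Defects in translation or protein accumulation lower GFP at an hour while leaving mRNA induction intact. Check your list for ribosomal and translation genes, and read again at two hours to catch delayed responses.

3. CTT1 and HSP12 have different requirements. Both respond through Hog1 and Msn2/4, but a deletion can affect one more than the other. Measuring HSP12 mRNA tests this directly.

4. Timing or culture conditions hid the defect. Salt-induced mRNA is transient, so a mutant can look normal at 20 minutes yet make less overall. Aeration and growth phase also differ between wells and tubes. Sample at 10, 20, 30 and 45 minutes in one format.

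Before Thursday, run HSP12 qPCR on your existing cDNA and repeat the original plate assay on all 38 in triplicate, with and without salt, scattering wild-type wells across the plates. If you have a flow cytometer, use it too, since it removes the cell number problem and reveals strains missing the reporter.

Normal GFP on repeat means a screening false positive. Low GFP and low HSP12 mRNA with normal CTT1 suggests a gene-specific effect. Low GFP with normal HSP12 mRNA points to protein production, timing or format, and those strains get the time course.

For group meeting, present five hits supported by two different assays, with 33 still being classified.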